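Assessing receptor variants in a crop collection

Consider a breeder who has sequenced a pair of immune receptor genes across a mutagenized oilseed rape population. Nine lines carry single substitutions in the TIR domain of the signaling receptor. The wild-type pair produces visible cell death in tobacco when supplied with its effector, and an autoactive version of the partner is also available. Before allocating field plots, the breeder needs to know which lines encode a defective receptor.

Each variant should be assayed twice, as an isolated TIR fragment and within the intact pair. The overexpressed pair can kill tissue despite a signaling defect, so it cannot clear a variant by itself.

Begin by identifying a wild-type fragment that spans the substitutions and kills unaided. The comparison is possible only if one exists. Infiltrate each mutant fragment alone, beside wild-type fragment and GFP controls, and read the leaves after about three days. In parallel, combine each full-length variant with the autoactive partner and, in another patch, with normal partner plus effector. Collect tissue from both formats for immunoblots before it collapses.

A normally accumulating variant is impaired when death is consistently reduced in either format. This includes variants that fail only as fragments. Those that pass both tests are provisionally functional.

Experience with this comparison is narrow, and a fragment may be sensitive to changes that the crop tolerates. Include a known harmless substitution where possible, and check conflicting results by testing whether the allele segregates with lost recognition in the crop.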